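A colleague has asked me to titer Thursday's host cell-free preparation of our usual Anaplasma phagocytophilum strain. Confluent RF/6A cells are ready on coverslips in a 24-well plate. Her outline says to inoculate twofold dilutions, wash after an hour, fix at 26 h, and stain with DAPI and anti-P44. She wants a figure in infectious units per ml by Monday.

These counts arise because each infectious unit founds one vacuole, which never merges with another. From roughly 18 h, though, vacuoles unload their bacteria and start new ones nearby. Following her outline, I could end up around fourfold low, with no dependable way to correct it. So I will add chloramphenicol to every well at 16 h, at 105 µM, to stop the bacterial protein synthesis that unloading requires. It stays on until I fix at 24–26 h. Before counting, I will make sure the vacuoles are full and perinuclear.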